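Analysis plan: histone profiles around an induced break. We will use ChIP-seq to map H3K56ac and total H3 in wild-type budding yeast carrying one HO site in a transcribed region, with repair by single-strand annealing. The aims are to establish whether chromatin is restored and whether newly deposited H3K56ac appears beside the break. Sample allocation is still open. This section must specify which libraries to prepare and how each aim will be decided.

Rationale. At this break, sirtuin deacetylation keeps H3K56ac per H3 from rising even though histones return. Sequencing reads the same immunoprecipitated material as qPCR, so greater depth will not restore a mark removed before fixation. The design therefore needs an inhibitor arm.

Cultures. Each replicate will be split into an untreated culture and one receiving 25 mM nicotinamide. Both will be sampled before cutting and at close intervals from HO induction through repair. The rise is transient even with the drug, so we will favor additional time points over additional depth.

Libraries. Every sample will yield input, H3 and H3K56ac libraries. We will also save genomic DNA to measure cutting and repair in both arms.

Calculation. We will count uniquely mapped reads in a window centered 0.6 kb from the break and in an equal window at uncut SMC2, scaling all libraries by the same procedure. For each window, we will calculate (H3K56ac IP/input)/(H3 IP/input) and divide by the same culture's precut value. Because scaling by library size can conceal a genome-wide shift, we will check both loci by qPCR on the same material.

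Reassembly. This aim will be decided by the loss and recovery of H3 IP/input in untreated cells, whatever the acetylation profile shows.

Arrival of the mark. We will interpret the curves as follows.

1. A rise only at the treated break, with similar repair and H3 recovery in both arms, fits masking by deacetylation.
2. An equal rise at both loci, or shifted repair, points to a broader drug effect.
3. A rise in untreated cells means that the inhibitor is unnecessary for detection.
4. No rise in either arm is inconclusive until cutting, drug activity and antibody specificity are confirmed.

Reporting. A late decline will not be counted against deposition. We will present complete time courses and decide on the mark's arrival from the two arms together.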